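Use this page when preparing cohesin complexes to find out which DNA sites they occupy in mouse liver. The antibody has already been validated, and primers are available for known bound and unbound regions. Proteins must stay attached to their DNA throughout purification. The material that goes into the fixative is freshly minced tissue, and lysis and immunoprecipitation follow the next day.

Most people would reach first for 1% formaldehyde, and here that is the right choice. The dose causes trouble when proteins have already been purified into solution, where it can aggregate them and disrupt complexes within ten minutes. Such samples call for BS³ or a brief treatment with 0.1% formaldehyde. In minced liver, cohesin is still inside cells during fixation, so those restrictions do not apply.

1. Rock the pieces in 1% formaldehyde in phosphate-buffered saline for 10 minutes at room temperature. The reagent enters cells and captures contacts before extraction can disturb them.
2. Quench with 125 mM glycine for five minutes and wash promptly in cold saline. Consistent timing keeps samples comparable.
3. Freeze the washed pellet overnight to limit degradation.
4. Lyse the tissue and shear its chromatin to a few hundred base pairs, because fragment length sets the resolution.
5. Save an input portion and immunoprecipitate the rest beside a nonspecific antibody control, which reveals background binding.
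6. Reverse the links, purify the DNA and compare bound with unbound regions to confirm enrichment.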